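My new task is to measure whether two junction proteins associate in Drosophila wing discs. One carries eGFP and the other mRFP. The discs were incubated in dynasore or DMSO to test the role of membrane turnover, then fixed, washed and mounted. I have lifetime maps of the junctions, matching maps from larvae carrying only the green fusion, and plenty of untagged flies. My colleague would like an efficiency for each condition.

Before calculating, I need untagged discs, treated and mounted identically. Dynasore glows in both channels and can stay through processing, cutting apparent eGFP lifetime by over half, as strong FRET would. Whether discs retain it, I don't know.

Their dynasore-minus-DMSO counts, divided by total counts in tagged discs, give the drug's photon share. Even 15% could fake 10% FRET. Treated green-only discs can't reliably correct that, because their brightness differs. I'll cross-check red-channel anisotropy under polarised donor excitation, which should decrease with real transfer. If the bias rivals our expected effect, we need another way to block dynamin.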